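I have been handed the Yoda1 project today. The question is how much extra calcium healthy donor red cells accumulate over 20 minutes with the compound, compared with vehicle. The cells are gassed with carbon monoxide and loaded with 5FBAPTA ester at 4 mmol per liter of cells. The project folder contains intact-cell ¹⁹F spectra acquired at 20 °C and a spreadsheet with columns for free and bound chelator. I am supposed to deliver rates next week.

Before I fill in those columns, I need to know whether they cover all the chelator. At this probe temperature I doubt it. Some calcium complex seems to associate with cell protein and becomes too broad to detect, so I could be overlooking around a third of the captured calcium. Subtracting vehicle won't rescue me, because the unseen pool grows as calcium enters.

I'll therefore repeat the incubations, wash away outside calcium and leaked indicator with calcium-free saline, and freeze-thaw the pellets. The essential booking is a probe at 37 °C, with enough time for full relaxation.

My spreadsheet needs a third column for the hump around 7.3 ppm. I'll add it to the 5.8 ppm area, divide by the sum of all three, and multiply by total chelator from a potassium salt spike. The rise from time zero, divided by 20 minutes, gives each group's net rate.

Since the hump's identity is only inferred, I want to see it increase with ionophore. I'll also run one lysate at both temperatures to learn what the old files missed.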